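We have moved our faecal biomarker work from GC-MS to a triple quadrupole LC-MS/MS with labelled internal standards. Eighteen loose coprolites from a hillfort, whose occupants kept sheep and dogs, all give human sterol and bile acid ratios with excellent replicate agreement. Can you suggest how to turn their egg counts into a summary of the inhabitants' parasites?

Check host DNA in all eighteen first. Better precision cannot establish the producer, because faeces with human lipid ratios can be rich in dog DNA. How often is unknown.

Extract about 0.25 g from each interior and shotgun sequence roughly 2–4 million reads. Count deduplicated dog (D) and human (H) reads, verify ancient damage, and compare D/(D+H) with blanks, sediment and securely attributed coprolites, since no cutoff is validated. Summarise the specimens where DNA and lipids both indicate people. List dog-dominated ones separately as possibly canine, and failures as unconfirmed.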